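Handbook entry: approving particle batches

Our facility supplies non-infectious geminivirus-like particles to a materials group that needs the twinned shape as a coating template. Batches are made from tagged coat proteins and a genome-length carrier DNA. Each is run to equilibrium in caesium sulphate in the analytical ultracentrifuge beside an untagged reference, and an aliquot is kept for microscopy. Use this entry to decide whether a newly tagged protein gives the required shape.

Most people would first match the density peak to the reference, but that cannot establish shape.

1. Examine negatively stained aliquots. With genome-length DNA, an interface-defective protein can make doubles, two neighbouring isometric shells that band normally.
2. Score blind, calling a pair geminate only if its junction is straight and spans the full width. Doubles show two rounded outlines without that line.
3. Set unclear particles aside and calculate geminates/(geminates + doubles + singles). Judge approval against an identically prepared reference, because wild type also makes doubles.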